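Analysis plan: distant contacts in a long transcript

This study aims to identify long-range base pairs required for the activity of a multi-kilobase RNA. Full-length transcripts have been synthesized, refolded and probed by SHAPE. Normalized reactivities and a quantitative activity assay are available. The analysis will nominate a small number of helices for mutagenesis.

We will predict structures both with and without SHAPE restraints, leaving pairing distance unlimited. Restraints favor the main refolded state and can conceal functional contacts that deeper sampling or minor retuning may never reveal.

Shared, restrained-only and unrestrained-only helices will each receive tests, ranked by pairing probability within their class. Neither high reactivity nor a local alternative will lower an unrestrained-only candidate's rank, because transient or protein-assisted contacts can show both. Since this selection scheme has little validation, we will judge candidates by disrupting and restoring their pairing.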